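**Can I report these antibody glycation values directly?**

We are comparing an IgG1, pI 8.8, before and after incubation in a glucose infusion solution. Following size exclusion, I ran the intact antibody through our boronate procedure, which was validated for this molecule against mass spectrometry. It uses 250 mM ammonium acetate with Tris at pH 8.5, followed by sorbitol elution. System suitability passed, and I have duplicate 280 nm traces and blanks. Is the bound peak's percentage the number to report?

Yes, use your procedure as written. Subtract the blank, integrate both peaks, and calculate 100 × bound area / (bound area + flow-through area). Give the apparent glycation before and after incubation, together with the agreement between duplicates. The number describes the share of antibody molecules retained, so a molecule with several glucose additions still counts once.

Loading at 250 mM ammonium acetate deserves suspicion when the protein is strongly acidic, such as a fungal enzyme with a pI around 4. Such a protein is highly negative at the loading pH, and abundant salt or added magnesium can cause its unglycated form to stick, possibly by weakening repulsion from the ligand. There, you would try 100 mM without magnesium and optimize against unstressed material.

Your antibody has a pI of 8.8 and carries little net charge at pH 8.5, so that concern does not transfer. Antibodies may actually benefit from salt and a shielding agent such as Tris. Cutting either would take you outside validated conditions for no reason. Go ahead with the traces you have.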